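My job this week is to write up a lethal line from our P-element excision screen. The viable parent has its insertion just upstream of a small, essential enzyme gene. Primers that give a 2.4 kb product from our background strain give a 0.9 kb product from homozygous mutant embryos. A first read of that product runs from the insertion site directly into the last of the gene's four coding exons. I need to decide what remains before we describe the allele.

I would sequence the whole gene and several kilobases around the site against the parent if this lethal line looked intact locally, since a tiny indel can sit 1–2 kb from an apparently clean excision. Here, though, about 1.5 kb is missing, including three coding exons of an essential gene. That deletion already explains the lethality, so ordinary characterization should suffice. I'll sequence the junction on both strands, record the exact breakpoints and cross in a wild-type transgene to confirm rescue.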